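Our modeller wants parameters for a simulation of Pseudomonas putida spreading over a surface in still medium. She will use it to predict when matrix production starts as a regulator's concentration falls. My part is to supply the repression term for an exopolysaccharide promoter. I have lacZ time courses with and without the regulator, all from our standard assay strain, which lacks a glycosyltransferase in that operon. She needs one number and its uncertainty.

Her simulated cells make polysaccharide, and mine cannot. Losing that enzyme might create the regulator's apparent effect, even with a matched control, and every predicted start time would inherit the error. Support for this worry is limited, so I should measure it. I will assay matrix-intact wild type and mutant in her still medium, disperse them fully, and send her the mutant-to-wild-type ratio with its confidence interval. If it sits close to one, she should model no substantial repression. Rerunning the old pair alongside will separately show whether the mutations interact.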